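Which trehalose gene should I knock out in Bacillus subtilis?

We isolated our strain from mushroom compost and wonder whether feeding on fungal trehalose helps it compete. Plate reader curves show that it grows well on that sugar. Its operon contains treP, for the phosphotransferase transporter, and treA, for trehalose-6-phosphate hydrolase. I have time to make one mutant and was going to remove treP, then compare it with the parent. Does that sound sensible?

Best answer: I would remove treA in frame, provided your genome has no likely substitute. Phosphotransferase transporters can share substrates, so a treP mutant might keep feeding TreA and make trehalose look unimportant. I cannot say whether that happens in your isolate, and only growth tests would settle it.

Give washed cells trehalose alone for three days, with parent and no-carbon controls. Then measure sensitivity, since blocking the enzyme may trap sugar phosphate. For each strain, calculate R = growth curve area in broth with trehalose / area without. You want the mutant near one, within replicate scatter. Higher suggests leftover use, while lower means inhibition. If it is lower, titrate toward a dose that spares the mutant but still helps the parent.

Check that glucose growth is normal and that restoring treA rescues the defect. Finally, compete the strains with and without trehalose, supplying another carbon source. Divide the final mutant-to-parent ratio by the initial ratio, expecting about one without trehalose. Any remaining inhibition means your result combines lost food with sugar sensitivity.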